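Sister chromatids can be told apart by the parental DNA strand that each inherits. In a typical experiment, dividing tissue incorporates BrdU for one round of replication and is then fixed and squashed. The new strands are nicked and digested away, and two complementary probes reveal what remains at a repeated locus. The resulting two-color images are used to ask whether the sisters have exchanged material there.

A probe binds its single-stranded target regardless of how that target became exposed. The images therefore identify parental strands only when digestion is confined to DNA containing BrdU.

Fixation can undo this selectivity. Conventional squash fixative contains 45% acetic acid, enough to produce signal in unlabeled chromosomes after just 4–5 minutes. The likely reason is that acid breaks give exonuclease III entry to old and new strands alike. The added fluorescence can be mistaken for an exchange or can mask one.

Keep the 4–5 minute fixation, but **change the mixture to 13% acetic acid and 4% formaldehyde**. Prepare it by adding 130 µL glacial acetic acid and 250 µL 16% formaldehyde to 620 µL water.

Support for these proportions is limited to practical work on fly testis rDNA, so test them in each new tissue. A specimen that receives every treatment except BrdU should show almost nothing. Otherwise, try weaker acid until it does, while preserving interpretable spreads. In labeled chromosomes that have not exchanged, the two probes should occupy opposite sisters.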